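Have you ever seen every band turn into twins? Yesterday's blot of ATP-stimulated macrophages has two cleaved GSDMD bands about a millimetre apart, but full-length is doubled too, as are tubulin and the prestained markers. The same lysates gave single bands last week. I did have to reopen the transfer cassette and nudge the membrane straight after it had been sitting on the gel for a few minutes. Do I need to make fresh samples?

No, your samples are almost certainly fine. This is a double imprint from moving the membrane. Protein starts binding as soon as gel and membrane touch, even without current, so you got one faint or partial copy before the nudge and another during transfer. The doubled prestained markers are the giveaway, because nothing in your lysates could do that.

Rerun the same lysates, with a little care at assembly:

1. Equilibrate the gel in transfer buffer for about 10 minutes so that it finishes changing size, and wet the membrane fully, using methanol first for PVDF.
2. Line up the membrane before it touches, lower it once from one edge, and roll out bubbles gently while holding the stack still.
3. If it lands crooked but covers the lanes, leave it. If you must move it after it has sat there, use a fresh membrane.
4. Close the cassette without sliding the layers, and check the ladder and Ponceau stain before committing antibody.

If twins appear again without a nudge, replace flattened sponges or add filter paper, since a loose sandwich can slip. A ladder that is already doubled in the gel would instead point to loading or running.

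I wouldn't quantify yesterday's blot or read the GSDMD doublet as a second cleavage product.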